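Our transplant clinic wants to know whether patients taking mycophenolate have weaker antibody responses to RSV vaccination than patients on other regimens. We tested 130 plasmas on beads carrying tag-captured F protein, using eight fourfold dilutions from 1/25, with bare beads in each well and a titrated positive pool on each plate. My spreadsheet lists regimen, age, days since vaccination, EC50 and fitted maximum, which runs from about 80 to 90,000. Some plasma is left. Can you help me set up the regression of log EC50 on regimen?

Your fitted maxima span about a thousandfold, and a regression on EC50 would ignore all of that variation. EC50 marks the halfway point of each patient's own curve. Two patients can share it even though one gives a hundred times more signal at every dilution. If poor responders mainly have lower curves, you could miss a real difference between regimens. Settle the outcome variable first, with the regimen labels hidden.

1. Plot all curves together without converting them to percent of maximum. Confirm that the measured plateaus really differ. If they do, avoid forcing a common maximum, and keep the flat portions, because their heights can reflect antibody level.
2. Check whether the strongest samples pile up at one bead or detector limit. If so, dilute them further.
3. Subtract the bare-bead readings and integrate signal against log dilution by the trapezoidal rule, using the same range for everyone. This area is your provisional outcome.
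4. Also calculate log(F-bead signal / bare-bead signal) at 1/100, checking that this dilution gives near-maximal, repeatable readings. The 1/25 wells are more vulnerable to noise and prozone suppression.
5. Compare the positive pool across plates to detect drift. It also allows calibration if you have a reference standard.
6. Test leftover plasma from weak through strong responders in an independent quantitative assay. Calculate its Spearman correlation with area, the 1/100 score and EC50, and look for flattening among strong samples. This matters because unequal plateaus remain unexplained and evidence across platforms is limited. If the single dilution does as well as area, future samples need no titration.
7. Model the validated score on regimen, age, days since vaccination and plate. Ordinal regression is suitable because it uses only the ordering of scores.

Report whether mycophenolate is associated with lower responses. Avoid translating a halved signal into half as much antibody, since correlation does not establish proportionality.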